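Zebrafish cells can switch on heat shock genes while sitting on ice. They do so as tissue is digested for RNA sequencing, even though chilling is meant to keep them quiet. Compare cold digestion with warm, and any response common to both can pass for something the animal was already doing.

Immunologists meet a related difficulty in the dura, the brain's outer covering. Its T cells reportedly survive chemical stimulation less well when the tissue is digested first, possibly because they are already stressed, leaving fewer cells and noisier percentages. In both fields, preparation leaves an imprint on the result, and repeating the procedure repeats the imprint.

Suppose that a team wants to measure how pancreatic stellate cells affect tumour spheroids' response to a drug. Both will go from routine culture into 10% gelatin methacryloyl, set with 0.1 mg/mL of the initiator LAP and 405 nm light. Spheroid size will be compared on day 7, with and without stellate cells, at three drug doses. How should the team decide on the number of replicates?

Every gel shares a step that acts on living cells: curing. Like digestion on ice, it seems too mild to matter, and like digestion of the dura, it may deplete the very population under study. If the stellate cells die while the spheroids grow, their influence will be understated, and more replicates will only make that underestimate more precise.

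The danger is real in this system. LAP and violet light together can kill stellate cells at doses regarded as gentle, probably through radicals, leaving round cells that look merely dormant. The immunologists can reverse their steps, but cells must enter this gel before it sets.

The team should therefore give the stellate cells 5 mM N-acetylcysteine, an antioxidant, for two hours before harvest, then wash three times so that gelation proceeds. The spheroids need no pretreatment. Protection is partial, so a pilot should confirm living networks on day 7. Variation among independent preparations of those protected cultures should then set the replicate number.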